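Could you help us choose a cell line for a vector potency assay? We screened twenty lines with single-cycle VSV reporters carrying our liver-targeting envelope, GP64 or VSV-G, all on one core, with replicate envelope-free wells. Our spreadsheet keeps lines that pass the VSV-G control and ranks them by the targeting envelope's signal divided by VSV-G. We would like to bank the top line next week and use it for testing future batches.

Rebuild the ranking before banking anything. Your winner may just admit VSV-G poorly, while your best host may have been excluded for resisting VSV-G alone. Return to all twenty lines and retain those where any envelope, including yours, repeatedly exceeds background, since that establishes core function. Leave the others unresolved. Rank by your envelope's background-corrected titre at unsaturated doses, relative to the same stock on one susceptible line. Evidence for VSV-G-specific resistance comes from few lines, so confirm your chosen host's signal with an antibody blocking your envelope.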